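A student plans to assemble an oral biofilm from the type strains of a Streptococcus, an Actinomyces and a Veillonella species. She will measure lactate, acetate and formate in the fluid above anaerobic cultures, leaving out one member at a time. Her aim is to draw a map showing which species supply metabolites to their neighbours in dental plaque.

**1. If removing a member leaves formate unchanged, can she say that its species does not supply formate?**

No. Her community contains only one strain of that species, and secretion can differ between strains. In Gardnerella vaginalis, the type strain ATCC 14018 releases no measurable formate in anaerobic broth. Strain UPII 315-A releases it, and another vaginal anaerobe can consume it from the spent medium. A map built with the type strain would miss that exchange. Whether her oral strains have similar gaps is an open question, which is why she should test them.

**2. How should she test a proposed supplier?**

She should grow it alone, so that no partner removes the product. For each product of interest, she first obtains a documented producer, preferably of the same species. She then grows candidate and producer side by side in triplicate in the biofilm medium, with uninoculated medium as a blank. Anaerobic incubation at 37°C for 48 h suits Gardnerella and is a starting point she can adjust for her organisms.

At harvest she reads OD600, spins out the cells, assays the supernatant and subtracts the blank. The comparison is valid only if both strains grow well and the control releases the product. If either requirement fails, she corrects the culture conditions or assay and repeats it.

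**3. Which strains should go into the biofilm?**

A candidate that secretes the required product is suitable, whether or not it is a type strain. If it grows well but secretes none while the control does, her first move is to try the documented producer in its place. She has no grounds for rejecting type strains wholesale, since they have not been shown to lose pathways more often than other isolates. She should assemble the community from confirmed suppliers, preferring the type strain only when candidates are otherwise equal.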